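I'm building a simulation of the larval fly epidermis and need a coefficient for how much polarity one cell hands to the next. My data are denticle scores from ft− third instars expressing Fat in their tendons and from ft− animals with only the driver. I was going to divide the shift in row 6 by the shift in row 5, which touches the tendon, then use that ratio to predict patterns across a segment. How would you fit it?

Before fitting anything, drive the same Fat construct in ds− larvae and collect ds− driver-only larvae as their baseline. Without Ds, Fat cannot form bridges, yet distant rows may still shift. Your ratio would treat any such shift as transmission and spread it through the simulated segment. The separate baseline is necessary because the two mutants have different starting patterns.

Match backgrounds and score blind, initially using at least five larvae per genotype. Each row's score is (anterior − posterior)/(all denticles, counting sideways ones). From the genotype means, calculate:

S = (ft− with Fat − ft− driver only) − (ds− with Fat − ds− driver only).

Use S for row 6 divided by S for row 5, resampling whole larvae for an interval. The ratio is meaningful only if row 5 clearly responds. Verify that adjacent rows in the ds− control do not clearly repolarise, and that row 6 follows its row 5 neighbours within animals.

If the interval includes zero, make no relay your default model and also simulate the upper limit. Evidence on weak relay is thin, and this correction assumes that both mutants share similar nonspecific effects.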